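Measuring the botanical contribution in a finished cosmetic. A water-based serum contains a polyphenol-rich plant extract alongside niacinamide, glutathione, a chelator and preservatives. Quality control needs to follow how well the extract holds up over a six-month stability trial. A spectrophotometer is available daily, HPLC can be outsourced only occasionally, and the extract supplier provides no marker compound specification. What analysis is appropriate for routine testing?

I would measure total phenolics by Folin-Ciocalteu after a solid-phase cleanup, backed by occasional HPLC fingerprints. The cleanup matters because glutathione responds in Folin, DPPH and ABTS, so its decay could pass for loss of extract. In FRAP it barely responds alone but can inflate the phenolics' signal, so subtracting a placebo would not replace the cleanup.

Load diluted, acidified serum onto a conditioned polymeric reversed-phase cartridge, wash out glutathione and chelator with 0.1% formic acid, and elute with methanol. Mix 0.5 mL of water-diluted eluate with 2.5 mL of tenfold-diluted Folin reagent, then add 2 mL of 7.5% sodium carbonate after five minutes. Read at 765 nm after an hour against gallic acid, and report the percentage of the initial value.

First check that an extract-free placebo reads low and that extract spiked into it gives roughly 90 to 110% recovery. Age the placebo alongside the product, testing both in triplicate monthly.

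If the extract absorbs well at 320 to 380 nm, clear of niacinamide and most preservatives, reading directly against placebo is a quicker alternative, and useful if cartridge recovery is poor. Either way, follow browning at 420 nm.

Oxidised phenolics can still respond in both methods, so send samples for HPLC with diode-array detection at zero, three and six months. Use three to five major peaks absent from the placebo as your markers, and freeze aliquots at every time point so you can investigate surprises later.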